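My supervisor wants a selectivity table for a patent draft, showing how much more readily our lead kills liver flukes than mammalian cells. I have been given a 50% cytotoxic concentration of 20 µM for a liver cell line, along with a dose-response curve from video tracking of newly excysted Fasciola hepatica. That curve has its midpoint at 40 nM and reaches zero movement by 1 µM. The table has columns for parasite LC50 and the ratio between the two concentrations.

A quick division would claim 500-fold selective killing, with a denominator that never measured death. The 40 nM value describes motility inhibition. Fully immobile juveniles can survive for days at roughly a thousand times such a value, so the lethal concentration might even exceed the one that harms the liver cells. I have no conversion factor to apply.

For now I will enter "not determined" for both LC50 and the ratio, and list the motility IC50 separately.

To fill those columns, I need a fresh 72-hour series extending into the tens of micromolar. After the last video, I will wash the juveniles three times in 37°C phosphate-buffered saline, then stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes, dark and at 37°C. Solvent controls must come out green and killed controls red. Viability is 100 × green-only juveniles / all examined, with ambiguous ones listed separately. I will fit an LC50 only if those counts span 50% death.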